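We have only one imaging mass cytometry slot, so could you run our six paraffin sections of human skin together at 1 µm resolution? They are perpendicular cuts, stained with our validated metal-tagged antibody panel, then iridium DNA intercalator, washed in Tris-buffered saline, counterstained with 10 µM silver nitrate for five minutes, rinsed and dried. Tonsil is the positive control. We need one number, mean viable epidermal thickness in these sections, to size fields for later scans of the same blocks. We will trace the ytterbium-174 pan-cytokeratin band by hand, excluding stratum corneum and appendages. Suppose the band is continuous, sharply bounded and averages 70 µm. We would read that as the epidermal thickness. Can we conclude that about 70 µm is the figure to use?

The silver is the unusual step, so let's start there. Its isotopes are at masses 107 and 109, far from 174. Its oxides land at 123 and 125, its argon adducts at 147 and 149, and its dimers above 210, so none falls in the keratin channel. Could it strip the ytterbium tag? Singly charged silver at 10 µM is a poor competitor for a chelator holding a trivalent lanthanide, and serious stripping wouldn't leave the continuous band we're supposing. Leftover chloride from the saline could precipitate some silver, and melanin might bind some, but those deposits would still read as silver.

Then there's whether the band really spans the viable epidermis. Pan-cytokeratin should label basal through granular layers, the panel is validated, and tonsil has squamous epithelium to confirm the staining. Stratum corneum and appendages could inflate the width, but you're tracing them out. A few percent of spillover from neighbouring channels or gadolinium oxide shouldn't shift a sharp edge on an abundant target.

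As for geometry, oblique cuts would exaggerate thickness, but yours are perpendicular. At 1 µm resolution, a pixel of uncertainty at each boundary is about 2 µm in 70, or 3%, which hardly matters for sizing a field. Rete ridges make local thickness vary, but tracing along the band averages over them, and the mean is what you want.

Fixation and paraffin processing do shrink tissue, so this could differ from the thickness in living skin. But you'll be scanning the same blocks, which have already undergone that shrinkage, so the processed dimension is the relevant one.

None of that changes the reading. Let's run the six sections together as planned, and if the band comes out as you describe, about 70 µm is the figure to use.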